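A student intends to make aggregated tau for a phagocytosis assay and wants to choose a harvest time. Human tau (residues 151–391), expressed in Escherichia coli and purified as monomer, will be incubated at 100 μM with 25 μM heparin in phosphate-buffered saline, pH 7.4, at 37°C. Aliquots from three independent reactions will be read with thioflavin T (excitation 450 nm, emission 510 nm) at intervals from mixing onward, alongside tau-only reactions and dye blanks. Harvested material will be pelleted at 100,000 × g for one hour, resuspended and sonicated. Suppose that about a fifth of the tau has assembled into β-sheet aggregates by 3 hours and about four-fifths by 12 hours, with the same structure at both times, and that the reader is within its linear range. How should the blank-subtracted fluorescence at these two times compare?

The blank-subtracted fluorescence at 12 hours should be about four times that at 3 hours.

Thioflavin T fluoresces weakly in solution because rotation within the molecule dissipates the absorbed energy. Binding along cross-β aggregates restricts that rotation and makes the dye much brighter. With the usual sufficient supply of dye, aggregates of the same structure give about the same signal per unit mass, and the reader is responding linearly. The reaction contains about 20 μM aggregated tau at 3 hours and 80 μM at 12 hours, expressed as monomer equivalents, so the expected ratio is 80/20, or four.

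Heparin or unassembled tau might add fluorescence that a dye blank would not remove. To change the comparison much, that background would have to be a substantial fraction of the signal from 20 μM aggregated tau, which is unlikely here. Monomeric tau is disordered and lacks the repeating β-sheet surface that the dye binds. Heparin can associate with the positively charged dye, but the salt in phosphate-buffered saline weakens this interaction, and the heparin concentration is the same at both times. As a rough illustration, a constant background equal to a tenth of the 3-hour aggregate signal would only lower the ratio from 4 to about 3.7. The reading at mixing already shows the combined background from heparin and monomer, while the tau-only reactions show what the protein contributes over time.

The student can therefore read the rise as a roughly fourfold increase in aggregated tau. Of the two times, 12 hours is the better harvest, giving about four times as much aggregate of the same structure to pellet, resuspend and sonicate for the phagocytosis assay.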